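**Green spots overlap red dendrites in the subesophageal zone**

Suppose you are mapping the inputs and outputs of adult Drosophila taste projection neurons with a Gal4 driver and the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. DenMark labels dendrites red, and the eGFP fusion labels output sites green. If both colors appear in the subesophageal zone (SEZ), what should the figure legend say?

**Meaning:** Overlap alone does not demonstrate dendritic output. This stock yields green in the adult SEZ with a range of taste projection neuron drivers, both when the cells have dendrites there and when they have terminals there. The cause is probably stray expression of the reporter.

**First check:** Cross the stock to flies without Gal4. Stain and image several progeny brains alongside yours, with equal reporter copy number and unchanged settings. A sample lacking primary antibody does not test for unwanted GFP expression.

**If controls show the pattern:** Treat it as background. Pursue only signal clearly exceeding their range at the same spot, or try a different reporter. Real terminals can share the region, so do not mask it entirely.

**If signal remains, or controls are blank:** Try a third-color membrane label first, preferably in single-cell clones, and see whether spots follow branches in single sections. Next, look for the release-site marker Bruchpilot-short on those branches, with its own driverless control.

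**Legend:** Until both tests are passed, name the main input and output regions, note the SEZ staining, and leave local output out.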